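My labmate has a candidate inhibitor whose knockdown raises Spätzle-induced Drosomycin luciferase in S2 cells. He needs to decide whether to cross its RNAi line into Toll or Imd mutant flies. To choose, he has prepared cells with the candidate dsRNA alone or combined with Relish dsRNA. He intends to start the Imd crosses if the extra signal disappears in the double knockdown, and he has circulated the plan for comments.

The signal in these wells arises when Spätzle activates Toll, which signals through MyD88 to the Drosomycin promoter. In S2 cells, that induction requires both Dorsal and Relish, yet largely survives loss of the upstream Imd components tested. Relish knockdown could therefore erase the extra signal even if the candidate regulates only Toll, sending him to the wrong crosses. He should base the decision on the adaptors, as follows.

1. Calibrate first, because labs have had mixed results and his stock may differ. Introduce dsRNA, reporter, actin-driven normaliser and Spätzle construct together, and read after about 48 hours. Expect MyD88, Dorsal and Relish knockdowns to remove most induction, and Dif, PGRP-LC, Imd, Tab2 and Kenny knockdowns to preserve most of it.

2. Include induced and uninduced GFP dsRNA wells. With R as reporter divided by normaliser, calculate percent activity as 100 × R(knockdown) / R(induced GFP). The uninduced value represents no induction.

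3. Verify that the Imd-side dsRNAs suppress an Attacin A reporter stimulated for four hours with heat-killed E. coli. If the upstream ones work there but spare the Spätzle response, Relish dependence is unlikely to reflect Imd signalling. If they reduce both, investigate unintended Imd stimulation.

4. Run the deciding experiment by co-silencing the candidate with MyD88 and, separately, with Imd. Compare both with candidate plus GFP dsRNA. Suppression by MyD88 knockdown alone points to Toll, while suppression by Imd knockdown implicates Imd. This shows which adaptor is needed without placing the candidate upstream, since a downstream inhibitor may restrain basal signalling from that adaptor.

5. Confirm the assignment in infected and uninfected flies. Measure several targets, because one knockdown can raise Attacin A induction while lowering Diptericin induction. He should not assume the cell requirement for Dorsal and Relish in adults, whose Toll response relies mainly on Dif.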